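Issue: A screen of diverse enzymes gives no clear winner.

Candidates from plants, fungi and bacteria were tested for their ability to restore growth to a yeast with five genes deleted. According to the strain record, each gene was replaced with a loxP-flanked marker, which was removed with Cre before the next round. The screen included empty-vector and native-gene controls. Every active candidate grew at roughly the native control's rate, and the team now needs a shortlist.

Five rounds of marker recycling have left loxP sites scattered through this genome. Cre can recombine sites at different loci, rearranging chromosomes even though every intended gene is gone. A host harmed in this way may grow slowly with any enzyme, making strong and weak candidates indistinguishable. Neither control would expose the problem, since both share that background.

1. Add the missing comparison, which is the unedited parent growing in the screening medium beside both controls.

2. Plot ln(OD) over time and fit the exponential portion. Express the native rescue's slope as a fraction of the parent's.

3. If that fraction is far below one, beyond what carrying a plasmid plausibly costs, rebuild. Make only the deletions the assay needs, using Cas9 in a healthy parent, and cure the guide plasmids. Where editing is routine, begin while the check is running.

4. Verify rescue in the new strain and screen the entire collection again, since the earlier leaders may have led by chance.

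The history alone does not prove damage. Keep a host that approaches the parental rate and separates known weak enzymes from strong ones.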